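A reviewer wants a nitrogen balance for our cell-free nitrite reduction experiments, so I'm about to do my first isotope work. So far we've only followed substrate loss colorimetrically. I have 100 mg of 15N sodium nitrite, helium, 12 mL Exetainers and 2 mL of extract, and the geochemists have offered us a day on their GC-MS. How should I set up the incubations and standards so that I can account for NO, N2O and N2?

I'd run sacrificial 1 mL incubations under helium, measure labelled N2 and N2O by GC-MS, and measure nitrite and ammonium in matching liquid samples. Ask the geochemists now whether their setup can quantify NO, since many cannot, and what their detection limits are.

Start with your usual buffer and donor, 50 µL extract and 500 µM labelled nitrite, provided the extract tolerates it. That gives 500 nmol N, or at most 250 nmol N2 or N2O. Flush the capped vials with helium for 5 to 10 minutes through a vent needle, then inject the extract and start with degassed nitrite. If this is anammox extract with ascorbate and a phenazine mediator, incubate the vials standing, since shaking can lower activity. Four time points in triplicate, including zero, use 600 µL extract. Triplicate boiled-extract, no-donor and no-nitrite controls use another 450 µL. Include no-extract controls too, and rehearse with unlabelled nitrite to choose times spanning roughly 20 to 80% consumption.

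Never stop with acid, which converts nitrite to NO. Injecting NaOH to about 0.1 M is a reasonable stop, but check it on the zero-time vials. Once stopped, shake the vials to equilibrate the gases before sampling. NO keeps reacting, so measure it immediately in separate, unquenched vials, ideally by chemiluminescence. Otherwise, report the shortfall as unrecovered nitrogen.

Prepare five or six standards spanning about 1 to 250 nmol per vial, matching the samples' liquid, pressure and temperature so that dissolved gas is accounted for. Use certified N2O and labelled N2 if available, or their usual N2 calibration. NO standards can be made fresh from your labelled nitrite in anoxic acidified iodide, up to 500 nmol.

Monitor m/z 28, 29 and 30 for N2, 31 for labelled NO, 44, 45 and 46 for N2O, and 32 and 40 for air leaks. The gases need chromatographic separation because N2O fragments overlap with NO and N2, and CO2 overlaps with N2O.

Compare nitrite consumed with NO plus ammonium formed plus twice each of N2O and N2. Store the caps under helium for several days beforehand, because the septa release oxygen that destroys NO.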